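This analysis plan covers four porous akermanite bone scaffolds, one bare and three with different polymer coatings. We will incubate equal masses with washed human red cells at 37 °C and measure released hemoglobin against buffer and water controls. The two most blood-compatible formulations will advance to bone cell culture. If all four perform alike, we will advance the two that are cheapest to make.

The usual first choice, a one-hour incubation, could produce a false tie. Akermanite scaffolds that all pass then can, by 24 hours, lyse anywhere from almost none to roughly a third of the cells, depending on coating. We will therefore run separate triplicates for 1 and 24 hours, each time with its own buffer control, water-lysed control and cell-free scaffold blanks. Using blank-corrected absorbances from the same time, hemolysis (%) = 100 × (sample − buffer)/(water − buffer). We will report both times and choose on the 24-hour values, letting cost decide only if those also tie.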